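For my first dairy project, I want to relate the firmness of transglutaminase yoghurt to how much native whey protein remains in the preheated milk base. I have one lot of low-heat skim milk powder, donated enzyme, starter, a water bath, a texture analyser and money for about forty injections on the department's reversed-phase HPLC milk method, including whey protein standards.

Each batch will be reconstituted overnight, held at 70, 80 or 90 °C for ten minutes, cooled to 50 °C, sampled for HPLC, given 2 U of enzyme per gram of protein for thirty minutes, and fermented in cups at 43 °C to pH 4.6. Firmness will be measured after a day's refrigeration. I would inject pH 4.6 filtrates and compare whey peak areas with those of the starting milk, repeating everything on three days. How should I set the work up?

A reversed-phase milk method unfolds proteins, so it cannot itself tell native whey from denatured. In my plan the pH 4.6 step does that, by removing denatured whey with the casein. Transglutaminase could upset the separation by cross-linking proteins, but I sample before adding it, so I am analysing ordinary heated milk. Low-heat powder should leave plenty of native whey as a reference. The starting milk and three treatments on three days take twelve injections, or twenty-four in duplicate, leaving room for standards.

The temperatures should give a useful spread, with little denaturation at 70 °C and most of the β-lactoglobulin denatured at 90 °C. The enzyme will keep working into fermentation, but that is part of this product, and heating to stop it would denature more whey after I had measured it.

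Interpretation worries me more. Native whey predicts firmness in ordinary yoghurt because denatured whey attaches to casein and strengthens the acid gel. That will happen in my cups too, but preheating probably also makes the same enzyme dose more effective, by exposing whey proteins and weakening milk's own inhibition of transglutaminase. I therefore expect firmness to rise as native whey falls, and I could get that trend even if the donated enzyme were inactive. I cannot predict how much it will contribute, and repeating on three days would not tell me.

I will keep the schedule and HPLC method, with one addition. After taking the HPLC sample, I will split each heated base and carry half through the same 50 °C hold, fermentation and refrigeration without enzyme. This costs milk and cups but no injections. Plotting both sets against the percentage of native whey remaining will give me the relationship I want, and the gap between them will show what the enzyme adds at each heat treatment.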